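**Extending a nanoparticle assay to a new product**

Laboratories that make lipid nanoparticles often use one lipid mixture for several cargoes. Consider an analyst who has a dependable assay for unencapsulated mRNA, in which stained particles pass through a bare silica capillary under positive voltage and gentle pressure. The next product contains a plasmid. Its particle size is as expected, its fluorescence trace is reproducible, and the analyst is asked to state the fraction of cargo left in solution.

The cargo is now DNA, and that changes the separation required. Unlike free mRNA, free plasmid co-migrates with dye-stained particles under these conditions. Integrating the shared peak inflates the free amount, while the absence of a separate peak can be mistaken for perfect loading. Suppress electroosmotic flow with a neutral coating and reverse the polarity, starting near −10 kV with 0.6 psi forward pressure in a 40 cm capillary. Free DNA then leads the particles by a wide margin. Because supporting evidence is limited, verify the leading peak by adding known plasmid.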